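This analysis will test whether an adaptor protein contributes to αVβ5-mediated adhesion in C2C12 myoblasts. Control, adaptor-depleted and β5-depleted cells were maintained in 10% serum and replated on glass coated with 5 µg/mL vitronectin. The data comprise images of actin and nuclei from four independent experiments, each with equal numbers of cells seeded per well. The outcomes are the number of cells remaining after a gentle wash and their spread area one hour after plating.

The choice of substrate would need revisiting if an outcome depended on large αVβ5 networks. These emerge only after prolonged culture on vitronectin, so short experiments on them are better done on fibrillar collagen I. Both outcomes here concern the first hour of attachment and require no networks. Vitronectin is a direct ligand for the receptor under study, and the vitronectin data will therefore be analyzed as collected.

An analyst unaware of the conditions will count nuclei in a fixed set of fields per well. Relative attachment will be the mean count for each condition divided by the mean control count from the same experiment. Spread area will be measured from the actin outline, omitting cells that touch a neighbor or the image border, and summarized as a median per well.

Adaptor-depleted cells will be compared with controls, paired by experiment, and each difference will be reported with a confidence interval. The β5-depleted group will indicate how much of the response depends on αVβ5, since other integrins can also bind vitronectin. Conclusions will be confined to early attachment and spreading.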